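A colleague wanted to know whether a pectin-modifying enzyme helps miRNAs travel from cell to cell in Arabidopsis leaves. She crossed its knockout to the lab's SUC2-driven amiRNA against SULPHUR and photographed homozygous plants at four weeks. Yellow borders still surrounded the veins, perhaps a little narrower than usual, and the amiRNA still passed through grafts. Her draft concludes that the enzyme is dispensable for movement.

That conclusion goes beyond these assays. Both can be supported by amiRNA entering sieve elements, largely through primary plasmodesmata, and riding the phloem. A plant with a substantial shortage of secondary plasmodesmata can therefore pass both tests.

She should cross the knockout to a validated ATML1-driven reporter. The RNA then starts in the nearly colourless epidermis and has to traverse secondary plasmodesmata before it can bleach mesophyll. She should compare the chlorotic fraction of the rosette with that of the reporter parent. A movement defect should give a partly greener blade, ideally with SULPHUR still fully repressed to the parental level in isolated epidermis.

If the knockout contains less amiRNA, she should compare its mesophyll/epidermis amiRNA ratio with the parent's before blaming production. A reduced ratio, together with normal AGO1 loading, would favour impaired transport. Any plasmodesmal counts should be made between layers, since walls within a layer mix both channel types.

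Few mutants have been examined with both reporters, so growing her two crosses together is a worthwhile check.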